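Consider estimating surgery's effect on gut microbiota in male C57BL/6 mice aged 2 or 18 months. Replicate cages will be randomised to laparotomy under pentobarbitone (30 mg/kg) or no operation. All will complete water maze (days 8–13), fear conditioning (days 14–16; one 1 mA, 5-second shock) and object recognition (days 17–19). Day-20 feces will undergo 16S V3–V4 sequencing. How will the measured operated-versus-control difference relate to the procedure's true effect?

Randomising cages means that, within each age, operated and control mice should differ systematically only in the procedure and its consequences. The procedure here includes both laparotomy and pentobarbitone, since controls receive neither. Cage mates exchange microbes by eating feces, so the cage is the experimental unit, and replicate cages allow a treatment effect to be distinguished from ordinary cage variation.

The behavioural tests deserve a thought, because swimming, foot shock and handling are stressors, and stress can alter gut motility and microbial composition. However, every group goes through the same tests on the same days. Whatever shift testing produces in both operated and control mice drops out of their comparison, even if it leaves both different from untested animals.

To change the answer, testing would have to affect operated mice substantially differently, or disturb the community enough to erase the surgical effect. Operated mice might swim somewhat longer if they learn slowly, but extra seconds per trial are a small addition to a shared twelve-day schedule. Testing starts after about a week of healing, and the single shock comes at least four days before sampling, followed by the mild object recognition task. Some interaction is possible, but nothing here suggests one large enough to create or conceal a substantial difference.

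Sampling on day 20 captures what remains at that time, which may be less than the early postoperative disturbance, and V3–V4 sequencing describes it in terms of diversity and relative abundance.

The operated-versus-control difference should therefore be a fair estimate of the procedure's true effect on day-20 fecal composition at each age under these conditions, departing from it mainly through sampling variation among cages.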